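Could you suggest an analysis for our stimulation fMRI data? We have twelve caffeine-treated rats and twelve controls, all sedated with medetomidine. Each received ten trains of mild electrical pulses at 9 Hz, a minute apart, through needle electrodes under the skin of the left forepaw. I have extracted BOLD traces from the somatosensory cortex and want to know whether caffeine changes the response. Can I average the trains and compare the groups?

Yes, ordinary averaging suits this experiment. It becomes misleading when high-frequency trains are delivered directly to hippocampal pathways such as the fimbria/fornix. There, the opening train produces a long-lasting hippocampal response in roughly half of rats, probably through afterdischarges, and later responses differ too, so sessions need sorting first. Your electrodes are in the forepaw. Mild sensory stimulation does not set off those afterdischarges, and you have no reason to divide your animals that way.

Run your normal checks on motion and physiology. Convert each response to 100 × (signal / baseline − 1), taking the 12 seconds before its train as baseline. Measure amplitude in a window fixed in advance, and average the ten trains to obtain one value per rat. Compare the twelve treated values with the twelve control values using Welch's t-test, and show the individual points, the mean difference and its confidence interval.

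Compare time to peak as well. Caffeine acts on blood vessels, so a BOLD difference alone will not establish a change in neuronal activity.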